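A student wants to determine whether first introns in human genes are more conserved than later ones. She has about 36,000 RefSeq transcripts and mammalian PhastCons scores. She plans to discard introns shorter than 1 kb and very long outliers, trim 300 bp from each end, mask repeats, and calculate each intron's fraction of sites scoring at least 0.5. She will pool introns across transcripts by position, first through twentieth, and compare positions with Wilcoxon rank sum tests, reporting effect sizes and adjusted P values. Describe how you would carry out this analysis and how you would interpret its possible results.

Let's start with what the score responds to. PhastCons detects stretches that change slowly across species, so we are measuring apparent constraint of any kind. Splice signals and repeats are largely handled by trimming and masking. Alternative exons could also score highly, but they would need to be strongly concentrated in first introns to explain a difference, and we can easily mask annotated ones.

What would we see if position meant nothing? We would expect similar distributions, unless genes with few introns were generally more conserved, since those contribute only to early positions. That could matter when comparing first with twentieth introns. However, first, second and third introns come from largely the same genes, so changing membership should give a gradual slope and is unlikely to produce a sharp drop after the first. Pairing introns within genes checks this directly.

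We can therefore proceed as planned, numbering introns in transcriptional order before filtering, counting shared introns once, and dividing by unmasked, scored bases. We would plot distributions by position and emphasise effect sizes. The likeliest result is modestly higher conservation in first introns, consistent with regulatory elements near promoters. A flat profile would argue against that enrichment, while a slope that vanished within genes would indicate gene composition. Our conclusion applies to the interiors of introns at least 1 kb long.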